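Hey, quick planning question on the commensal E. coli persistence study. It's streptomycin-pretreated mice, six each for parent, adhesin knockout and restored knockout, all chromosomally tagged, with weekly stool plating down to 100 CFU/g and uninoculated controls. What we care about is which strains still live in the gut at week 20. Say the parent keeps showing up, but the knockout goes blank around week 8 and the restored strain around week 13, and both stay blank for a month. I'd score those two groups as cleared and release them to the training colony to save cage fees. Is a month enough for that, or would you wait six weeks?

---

What does a blank plate tell me? It says that one stool sample held fewer than about 100 culturable cells per gram. Your question is whether the strain still lives anywhere in the gut. Those can differ.

Could the blanks be a technical fault? Chromosomal tags are unlikely to be lost, and the parent shows that the plating works. Uninoculated controls cover stray contamination. I am not much worried about these.

Could a small population stay hidden? I think that is a real risk. Streptomycin opens a niche, and the recovering microbiota then squeezes E. coli down. A remnant in the caecum or mucus could shed too little to detect. It might stay that way for months and expand after a disturbance. An adhesin could therefore change abundance without deciding survival.

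Would six weeks settle it? No, it adds two samples with the same blind spot. A stable remnant would pass both tests. The restored strain also bothers me. It should behave like the parent, yet it disappears. With six mice, that could reflect cage effects, incomplete restoration or numbers drifting below the limit. I would want those animals available to find out.

What does release save? For the restored group, a month of blanks ends around week 17, so you save about three weeks of fees. You lose the endpoint and may send tagged bacteria into another colony.

I would use neither waiting period. I can't say the strains persist, but I am confident these plates cannot establish clearance. Keep all groups to week 20 and record the blanks as below detection. Then culture caecal and colonic contents and washed gut tissue with selective enrichment, confirming the tag in anything that grows.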